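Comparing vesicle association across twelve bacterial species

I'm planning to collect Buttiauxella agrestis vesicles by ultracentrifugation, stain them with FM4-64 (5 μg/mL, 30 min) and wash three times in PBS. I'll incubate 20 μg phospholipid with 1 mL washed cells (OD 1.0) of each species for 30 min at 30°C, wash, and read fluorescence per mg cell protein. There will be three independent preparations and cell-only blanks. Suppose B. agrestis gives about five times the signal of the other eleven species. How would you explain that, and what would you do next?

The most likely explanation is that B. agrestis vesicles associate preferentially with cells of their own species, through compatible surface properties or a specific binding partner. Next, I would find out whether they simply attach or actually fuse, using electron microscopy and delivery of a vesicle cargo. I would also compare zeta potentials and test whether salt or protease treatment weakens the association.

Could FM4-64 itself create the preference? It can move between membranes, but it is a general lipid stain that labels a wide range of bacteria. To explain this result, transferred dye would have to favour the producer species fivefold over all eleven others. Carryover after three washes should be small, and would tend to add signal across the panel and blur the contrast. Likewise, any change that the dye makes to vesicle charge is presented to every species, with no evident reason to single out the producer. With autofluorescence subtracted, signal normalised to protein and three independent preparations agreeing, species-selective association is the reasonable reading.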